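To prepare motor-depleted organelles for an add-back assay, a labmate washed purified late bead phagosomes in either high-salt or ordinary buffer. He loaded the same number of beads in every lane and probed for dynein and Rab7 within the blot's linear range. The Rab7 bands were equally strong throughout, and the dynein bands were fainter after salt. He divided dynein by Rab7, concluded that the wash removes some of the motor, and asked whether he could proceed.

His conclusion is sound, and he can proceed.

Dividing by Rab7 causes trouble when the treatment removes Rab7 itself. Brief cholesterol extraction from isolated late phagosomes is such a treatment. It takes away around half the Rab7 and flotillin while dynein remains attached in a more scattered pattern, so the ratio suggests twice the motor even as transport falters. That behavior has not been uniform across laboratories, and anyone extracting cholesterol should check it on a bead-matched blot.

Here, equal numbers of beads gave equal Rab7 signals. The amount of Rab7 per phagosome therefore survived the wash, which makes it a valid reference. A ratio expressed relative to control equals the fraction of dynein retained divided by the fraction of Rab7 retained, and his denominator is 1.

He should divide dynein by Rab7 in each lane, divide the salt-washed value by its paired control, and report that as the fraction of dynein remaining, with the variation between preparations. The washed phagosomes can then go into the add-back assay.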